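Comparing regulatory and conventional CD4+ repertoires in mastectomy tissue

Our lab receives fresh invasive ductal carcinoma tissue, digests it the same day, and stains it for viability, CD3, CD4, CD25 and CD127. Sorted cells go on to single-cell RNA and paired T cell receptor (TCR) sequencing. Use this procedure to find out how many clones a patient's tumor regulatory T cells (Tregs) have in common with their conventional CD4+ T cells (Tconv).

1. Define three populations: CD25-negative Tconv with any CD127 level, CD25+CD127-low Tregs, and CD25+CD127+ cells. This choice matters most. The third population is largely conventional in blood, but in breast tumors it can resemble activated Tregs and carry many of their clones. Putting it with Tconv can make sharing among Treg-like cells look like sharing between lineages. Dropping it hides a possible intermediate.

2. Index-sort all CD4+ T cells from small specimens, so that each cell's staining stays linked to its transcriptome and TCR.

3. Label the double-positive cells provisionally as activated and Treg-like. Expect FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, the tumor Treg genes CCR8, LAYN, MAGEH1 and IL1R2, and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. IL7R should be present but below Tconv levels.

4. Test that label against both other populations in each tumor, because the supporting evidence is thin. The Treg genes should distinguish these cells from Tconv, though perhaps not from Tregs. High CD40LG, TCF7 and ANXA1 without those genes favors conventional identity. Use single cells, since a mixture and an intermediate look alike in bulk RNA.

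5. Inspect the Treg gate, because it can admit cells of uncertain identity with little FOXP3 and abundant CXCL13, PDCD1 and IFNG.

6. Calculate all three pairwise Morisita–Horn similarities per patient as 2Σpq/(Σp² + Σq²), where p and q are each clone's frequencies in the two populations. To show where sharing lies, list clones found in all three, and sum the within-Treg frequencies of clones shared with each other population. Merge populations only as a sensitivity analysis.

7. Measure sort purity, because 1–3% contamination can explain a clone that dominates one tube and is rare in another.

This procedure establishes neither suppression nor a direction of conversion. Do not carry the Treg-like label over to blood, and verify it in other cancers.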